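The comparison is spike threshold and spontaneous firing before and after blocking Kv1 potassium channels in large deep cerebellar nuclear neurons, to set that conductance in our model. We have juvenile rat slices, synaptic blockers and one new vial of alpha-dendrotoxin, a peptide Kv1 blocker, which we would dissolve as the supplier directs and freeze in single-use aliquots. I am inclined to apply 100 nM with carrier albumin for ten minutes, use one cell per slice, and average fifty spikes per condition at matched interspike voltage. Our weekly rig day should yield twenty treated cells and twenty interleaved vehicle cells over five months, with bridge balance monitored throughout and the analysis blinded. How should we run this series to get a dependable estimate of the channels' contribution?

Alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6 at low nanomolar concentrations. A 100 nM application gives a good margin, albumin limits losses to tubing, and ten minutes should reach cells at ordinary patching depths. Incomplete block with fresh material is therefore a small concern, and using one cell per slice avoids carryover.

Threshold can drift with electrode error, preceding voltage and time in whole-cell recording. Bridge monitoring and voltage matching address the first two, while interleaved vehicle cells measure the third. Sampling also looks adequate. Averaging fifty spikes cuts independent noise about sevenfold, and twenty cells per group can resolve a difference of roughly 0.9 standard deviations in the before-and-after change.

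The calendar is less well controlled. Every treated cell depends on one vial dissolved at the outset, so the last recordings will use a solution five months old. Single-use aliquots prevent repeated thawing, but do not entirely stop oxidation, aggregation or adsorption, and the usual storage allowance for frozen peptide solutions is only about one to three months. This compact, disulfide-bonded peptide may well last longer, and a modest loss would be absorbed by the concentration margin. A larger loss, however, would slow and weaken block within the fixed ten minutes. Vehicle cells would look unchanged, blinding would not help, and weak responses would pass for neurons with little Kv1 current. The pooled result would then set the model conductance too low.

The series should keep its recording protocol but run as a concentrated block. Five months of weekly sessions is about twenty-two rig days, so trade those for four to six consecutive weeks and dissolve the vial only when that block begins, finishing within the supplier's stated solution lifetime. Before pooling, check the treated responses against aliquot age for a downward trend. Serious potency loss over five months is far from certain, but it is plausible enough to justify rescheduling when there is no fresh vial for comparison.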